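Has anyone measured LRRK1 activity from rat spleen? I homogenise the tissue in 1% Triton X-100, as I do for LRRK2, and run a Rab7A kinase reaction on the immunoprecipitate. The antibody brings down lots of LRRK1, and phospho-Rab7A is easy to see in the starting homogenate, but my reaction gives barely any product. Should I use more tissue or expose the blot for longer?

The band in your homogenate records phosphorylation that happened in the animal, whereas the reaction needs enzyme that still works after isolation. Triton can leave LRRK1 with little activity even when capture is excellent, although it is routine for LRRK2. More tissue or a longer exposure would leave that underestimate in place.

I would swap the detergent for 0.3% CHAPS and exclude Triton from the washes as well. You could use 1% digitonin if price is no concern. Expect a similar amount of kinase on the beads, behaving more like recombinant protein.

This advice has only a narrow basis in cultured cells overexpressing LRRK1, so verify it in spleen. Divide one organ between your old buffer and the new one, and run both immunoprecipitates with a recombinant LRRK1 reference. Score each reaction as (phospho-Rab7A / total Rab7A) / LRRK1 signal. A higher score with CHAPS points to your original buffer as the cause.

Stay with Triton for the homogenate blots. Either gentler detergent is likely to cost you about half of the Rab7A, phosphorylated and total alike.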